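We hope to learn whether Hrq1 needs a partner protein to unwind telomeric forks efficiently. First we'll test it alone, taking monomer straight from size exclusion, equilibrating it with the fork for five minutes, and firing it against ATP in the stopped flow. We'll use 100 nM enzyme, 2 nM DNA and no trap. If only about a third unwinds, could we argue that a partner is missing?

A reviewer's first thought would be aggregated protein, but your freshly isolated monomer makes that unlikely. My concern is that you would be inferring what an enzyme cannot do from one way of starting it. The steps before a reaction are experimental conditions too, and a ceiling that they impose looks just like a ceiling built into the protein.

You plan to introduce Hrq1 to DNA ahead of ATP, which happens to be its less productive order. Reversing the two can take an ordinary fork from roughly 30% unwound to roughly 70%, with no other protein present. Monomers benefit as well, so breaking up oligomers is unlikely to be the whole story, and the cause remains open. Your telomeric fork needs its own measurement, but you risk hunting for a partner to supply activity that Hrq1 already has.

Compare the two orders before making that argument. Alongside your planned run, incubate the same monomer with ATP and magnesium, then fire it against the fork. Give both five minutes at 37 °C, and finish both at 2 mM ATP and 10 mM magnesium. Any gain should vanish with an ATPase-dead mutant, so check that too. Then judge candidate partners against Hrq1 alone, mixed in the same order.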